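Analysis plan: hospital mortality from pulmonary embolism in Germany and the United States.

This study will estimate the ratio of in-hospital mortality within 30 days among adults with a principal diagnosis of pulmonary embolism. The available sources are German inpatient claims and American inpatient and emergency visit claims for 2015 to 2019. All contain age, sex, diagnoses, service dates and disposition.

We will first document how each country bills deaths before admission and tabulate deaths by day of stay. Embolism can kill quickly, and American emergency department deaths may be billed outside inpatient data, whereas German ones are normally included. An inpatient comparison could therefore penalize Germany for completeness.

Conventional mortality will be D/N, where D denotes inpatient deaths and N inpatient cases. The primary analysis will replace the American rate with (D + E)/(N + E), where E counts emergency deaths without admission that have embolism as the first-listed diagnosis. Emergency patients transferred or released alive will not be added.

A second analysis will use inpatient records alone and delete every stay beginning and ending on the same date, fatal or otherwise, in both countries. It will understate absolute mortality.

All three versions will retain inpatient transfers, be standardized by age and sex, and be reported together.

Support for these corrections is limited to myocardial infarction. We will therefore check whether they agree and whether day-zero shares of deaths converge once emergency deaths are added. Residual differences will not be taken as proof of unequal care.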